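# Inert particle controls for particle size effects in fermentation

When you compare particle sizes of an insoluble substrate in microbial culture, particles may affect fermentation without feeding it. In human stool-derived communities grown for 24 hours in minimal medium with 5% glucose, glass beads modestly raise short-chain fatty acid (SCFA) production. Finer beads raise it more, and bead mass also matters. Results differ between labs, so check this in your own system. Crediting a size effect entirely to nutrient access may overstate its role.

## Why it happens

Finer wheat bran yields more SCFA in culture, probably at least partly because its nutrients are more accessible. Why beads raise SCFA is unsettled. One possibility is that they provide niches for microbes. Another is that glass leaches alkali or minerals, easing acidification and prolonging fermentation.

## What to do

1. Alongside your substrate fractions, set up cultures with fine beads, coarse beads and no beads, all from the same donors. Wash and autoclave the beads, and match their sizes to your fractions.
2. Test each size at your substrate's mass (for example, 20 mg per 2 mL) and at 500 mg per 2 mL.
3. Give the bead cultures and their bead-free controls the same fermentable carbon. Start with 5% glucose in Bacteroides minimal medium, and also try your own medium with enough glucose to yield about as much SCFA as your substrate.
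4. Measure SCFA and pH after 24 hours of anaerobic growth at 37°C, and compare within donors.

## How to read the result

No rise, with tight replicates, means glass beads matter little under those conditions. A rise only at 500 mg leaves the question open, because dense, smooth glass can offer much less surface than the same mass of substrate. If fine beads outperform coarse ones at matched mass, nutrient access may not fully explain your size effect. Don't simply subtract the bead effect from the substrate effect, because carbon supply and particle surfaces differ.

If SCFA rises, test bead-soaked medium with the beads removed. The same rise points to leaching. No rise suggests that the particles must be present, but doesn't establish that they provide niches.

## How far it reaches

Don't assume that the effect carries over to other materials, other media, low sugar or the living gut. In human stool, smaller particles go with lower SCFA concentrations.

## When to use the control

If you only want to know which grind yields more SCFA, comparing the fractions directly is enough. Soluble substrates in particle-free cultures need no bead control either. If you intend to attribute a particle size effect to nutrient access, run the inert particles first.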